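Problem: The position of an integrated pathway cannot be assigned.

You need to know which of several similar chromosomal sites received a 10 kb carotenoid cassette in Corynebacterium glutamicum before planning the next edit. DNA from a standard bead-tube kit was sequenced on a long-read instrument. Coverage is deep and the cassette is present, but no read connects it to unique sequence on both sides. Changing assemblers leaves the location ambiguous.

Likely cause: Beads yield roughly 2–8 kb pieces, which cannot span the insertion. Detergent-only extraction may release nothing.

Remedy: Re-extract with Zymolyase, whose protease content may explain its usefulness without yeast glucan. Treat a 25 ml culture's pellet with 30 units in 2 ml of buffer (2% each SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA, 1 mg/ml RNase A). Allow 30 minutes at 50°C and 3 hours at 37°C, then purify gently. Evidence is sparse, so verify approximately 20 kb by electrophoresis before resequencing.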